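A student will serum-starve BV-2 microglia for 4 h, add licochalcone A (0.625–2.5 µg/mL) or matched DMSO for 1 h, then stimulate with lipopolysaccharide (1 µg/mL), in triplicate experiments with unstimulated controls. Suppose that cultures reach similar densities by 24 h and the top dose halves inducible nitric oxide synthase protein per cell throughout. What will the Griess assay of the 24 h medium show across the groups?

I first wonder whether toxicity could lower nitrite. The top dose is about 7 µM, and explaining a halving that way would take roughly half the cells being lost or disabled. With similar final densities and the enzyme already halved per cell, that is unlikely to contribute much.

Next I check whether anything runs out. Stimulated BV-2 cultures typically accumulate roughly 20 to 40 µM nitrite in a day. Even allowing for as much nitrate again, that consumes under 100 µM arginine, against about 400 µM in DMEM or over 1,000 µM in RPMI. Production should therefore follow enzyme abundance reasonably well, and the readings fall within the usual Griess range. A few micromolar of compound is also too little to scavenge much of that output, and its yellow colour contributes little at 540 nm.

I expect unstimulated medium to sit near background, roughly 1 to 3 µM, and LPS with DMSO to give the highest reading. Licochalcone A should reduce nitrite with dose, with the top dose removing about half of the LPS-induced rise. For example, a baseline of 2 µM and an LPS value of 30 µM would give about 16 µM, with the lower doses probably between 16 and 30.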